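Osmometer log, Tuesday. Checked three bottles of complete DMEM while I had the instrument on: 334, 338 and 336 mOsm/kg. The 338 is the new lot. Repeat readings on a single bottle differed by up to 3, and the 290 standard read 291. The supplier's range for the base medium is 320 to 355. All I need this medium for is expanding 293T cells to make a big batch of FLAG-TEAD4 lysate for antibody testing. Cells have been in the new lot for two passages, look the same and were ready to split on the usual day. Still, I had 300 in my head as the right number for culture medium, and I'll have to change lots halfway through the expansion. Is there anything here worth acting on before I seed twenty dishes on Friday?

Nothing here needs acting on, so I'll seed the twenty dishes on Friday as planned. The three bottles span 4 mOsm/kg, about the same as the 3 I get from rereading one bottle. All are near the middle of the supplier's range, and the standard read within 1 of its nominal value.

The 300 I had in mind is closer to the figure for plasma. DMEM is formulated higher, and the mid 330s is normal for it. The cells have also given me the most relevant evidence, with two passages in the new lot at their usual growth rate and appearance.

Changing lots halfway is fine, with no need to blend them or adapt the cells. I only need plenty of FLAG-TEAD4 for antibody testing, and pooling the lysate will even out any differences between dishes. I'll note the lot numbers and switch when the old one runs out.

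Before Friday, I just need enough medium and plasmid on hand. Twenty 10 cm dishes take about 200 mL per fill and, if I'm transfecting transiently, roughly 200 micrograms of DNA. I'll seed one extra dish for an empty vector control and freeze the pooled lysate in small aliquots at minus 80°C.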